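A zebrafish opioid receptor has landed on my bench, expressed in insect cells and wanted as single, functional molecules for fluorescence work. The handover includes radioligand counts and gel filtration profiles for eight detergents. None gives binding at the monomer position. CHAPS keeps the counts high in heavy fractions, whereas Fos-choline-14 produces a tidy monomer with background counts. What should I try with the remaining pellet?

I will pair these two, with CHAPS as the additive. Letting it dominate would feel safer but risks rebuilding the heavy complexes, and it needs no micelles of its own while Fos-choline-14 is present.

My pilot will contain 0.1% CHAPS throughout, with Fos-choline-14 at 0.25% for solubilization and 0.1% on both columns (all w/v). Those amounts are established only for MT1, so I must verify size and binding here. If they need adjusting, I will leave Fos-choline-14 fixed and seek the least CHAPS that keeps monomers binding.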